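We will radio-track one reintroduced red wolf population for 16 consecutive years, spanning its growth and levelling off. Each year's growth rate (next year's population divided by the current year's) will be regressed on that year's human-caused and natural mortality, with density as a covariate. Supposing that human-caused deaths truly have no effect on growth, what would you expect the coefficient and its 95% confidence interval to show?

Let's put rough sizes on the board. We have about 15 or 16 growth rates and four fitted parameters, leaving 11 or 12 degrees of freedom. If unexplained growth has a standard deviation of 0.1 and human-caused mortality varies by 0.06, the slope's standard error is about 0.1 divided by 0.06 times four, or 0.4. That gives us an interval of roughly plus or minus 0.9.

Could successive years be so correlated that this overstates our certainty? Population size certainly carries over, but we are modelling its annual ratio, and density absorbs much of the slow decline from growth to plateau. What matters is the remaining correlation in both residuals and predictor. If each has a lag-one correlation of 0.3, the variance rises by about 1.09 divided by 0.91, so the standard error rises only 10%. Doubling it would need both near 0.8, which is unlikely. Census error even pushes neighbouring ratios in opposite directions.

We should also ask how deaths could have no effect. If they simply replace natural deaths, holding natural mortality fixed hides that compensation and pulls the coefficient towards minus one. But that buffer runs out quickly: natural mortality in such wolves is plausibly only 5–10% a year, against perhaps 15–25% from people. Full compensation would probably have to come mostly through recruitment, which our model leaves free to respond. Any negative shift should then be modest beside our interval, and refitting without natural mortality would show it.

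So we expect a coefficient near zero, with a wide 95% interval that includes zero in most repetitions, at or somewhat below the nominal rate. Serial correlation is unlikely to manufacture a convincing effect. The interval may also reach minus one, roughly the fully additive value, so including zero would not itself demonstrate compensation.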